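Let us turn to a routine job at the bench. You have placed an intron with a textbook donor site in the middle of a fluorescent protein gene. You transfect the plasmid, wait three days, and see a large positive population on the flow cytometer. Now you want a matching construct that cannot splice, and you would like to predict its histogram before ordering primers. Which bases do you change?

Each event in that histogram is a cell that has spent days accumulating protein from many plasmid copies. It can splice rather badly and still land above your gate.

Now, you learned that the first two intron bases are practically invariant, and that mutating either cripples natural genes. So you will want to change one and predict a faint tail. But U1 also pairs with the end of the exon and with intron positions three to six. When those flanks match consensus, they probably hold it in place. Predict a substantial positive population, perhaps approaching the parent's, even if your mutant donor is rare in genomes.

To get darkness, make two hits. Change both donor bases, which is the simplest control, or change one and alter a flank. Then transfect it beside the parent, include a transfection marker, and compare percentage and intensity under identical gates.

Remember that positive does not mean equally bright or normally spliced. This rule rests on one overexpressed intron, so test your own, and do not use it to interpret a patient's variant.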